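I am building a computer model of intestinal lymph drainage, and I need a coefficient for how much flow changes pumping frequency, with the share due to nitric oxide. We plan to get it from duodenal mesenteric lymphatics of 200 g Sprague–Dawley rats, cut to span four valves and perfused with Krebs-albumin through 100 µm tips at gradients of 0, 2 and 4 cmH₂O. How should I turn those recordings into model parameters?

A quick fit would probably give a coefficient near zero, and your model would wrongly ignore flow. Segments that long rarely slow at these gradients, likely because shear is too low.

Collect the data from unsupplemented two-valve segments, most of which respond. Run your gradients at a mean pressure of 3 cmH₂O, add 100 µM L-NAME to the bath for 20–30 minutes, and repeat in the same vessel. Normalize each run to its own no-flow frequency. Fit the coefficient to the first run, and assign to nitric oxide the slowing that L-NAME removes.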